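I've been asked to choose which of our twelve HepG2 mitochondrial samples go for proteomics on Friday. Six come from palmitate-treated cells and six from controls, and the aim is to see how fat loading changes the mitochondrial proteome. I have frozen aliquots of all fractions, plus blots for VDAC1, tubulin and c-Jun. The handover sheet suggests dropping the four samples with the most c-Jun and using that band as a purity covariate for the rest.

In HepG2, some c-Jun belongs to the mitochondria themselves, as does some Jun-D. That means I can't read these bands as a ranking of nuclear contamination. If I drop the darkest four, I may discard perfectly clean samples. The covariate worries me too: if palmitate alters mitochondrial c-Jun, which I don't know, adjusting for it could erase part of the treatment effect.

Could I subtract a normal mitochondrial level? No, because none has been established. I need a histone H3 blot before I choose anything.

I'll run 18 µg of each saved fraction, keep the dye front on the gel and use a 0.2 µm membrane to retain such a small protein. First I want to see strong H3 in the nuclear lanes. Then I'll send every sample with enriched VDAC1, faint tubulin and little or no H3 on a long exposure, regardless of c-Jun. Any with clear H3 will be remade with gentler homogenization.

I'll remove the covariate and warn the analyst that these checks don't cover endoplasmic reticulum or other co-pelleting organelles.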